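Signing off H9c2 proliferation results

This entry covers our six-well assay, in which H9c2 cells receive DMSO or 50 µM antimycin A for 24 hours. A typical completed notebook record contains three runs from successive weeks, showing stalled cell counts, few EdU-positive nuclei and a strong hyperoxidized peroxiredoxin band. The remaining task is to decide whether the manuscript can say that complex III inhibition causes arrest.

Reproduce the arrest with other antimycin lots before signing off. This fermented mixture can stop H9c2 growth in a lot-specific way, even at saturating doses.

1. Source three lots across at least two vendors, because weekly repeats may share one vial's quirks.
2. Run them together with DMSO and confirm sustained respiratory blockade. The peroxiredoxin band appears with or without arrest.
3. Compare each lot's doublings, log2(final/initial count), with DMSO, since averages bury exceptions.
4. Approve the claim only if all arrest. One that blocks respiration yet spares division contradicts it.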